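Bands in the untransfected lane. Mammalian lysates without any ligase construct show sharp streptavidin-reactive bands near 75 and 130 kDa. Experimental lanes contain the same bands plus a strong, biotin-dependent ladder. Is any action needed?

No action is needed. These are endogenous biotin-dependent carboxylases, which carry covalently attached biotin and appear in essentially all mammalian lysates. The band near 130 kDa is pyruvate carboxylase, and the one near 75 kDa, sometimes a doublet, contains the alpha subunits of propionyl-CoA carboxylase and methylcrotonyl-CoA carboxylase. Longer exposures may also show acetyl-CoA carboxylase above 250 kDa. A strong, biotin-dependent ladder confined to the experimental lanes is what successful labeling looks like.

A few points are useful as you move on:

- The bands provide a rough check on loading and detection. If they ever fade along with the ladder, look at the blot reagents or transfer before blaming the ligase.
- They will bind streptavidin beads and rank highly in mass spectrometry. Carry the untransfected control through the pulldown so that they drop out in the comparison, and include a ligase control in the same compartment to account for bystander labeling.
- If your bait or a partner runs near either band, identify it with a specific antibody after capture, because streptavidin alone won't distinguish them.

You can go ahead with the enrichment, saving some input and unbound fraction to confirm that the beads have depleted the ladder.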